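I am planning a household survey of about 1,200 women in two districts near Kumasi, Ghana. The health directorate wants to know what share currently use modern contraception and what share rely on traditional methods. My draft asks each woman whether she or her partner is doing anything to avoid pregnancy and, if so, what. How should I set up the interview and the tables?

My draft captures only what women volunteer. At selected sites in Ghana and three other African countries, going on to describe and ask about each method raises reported traditional use, and usually adds a few points of modern use too. Implant and injectable reports can roughly double. Labs differ, and some see no modern gain, so I need my own pilot.

I'll keep the opening question, then go through every unmentioned method, even with women who said no. That means longer interviews and separate fields for volunteered and prompted answers.

The extra reports could be overlooked use or false agreement. With consent, I'll look up prompt-only implant and injectable reports in clinic records. If they are confirmed about as often as volunteered ones, that points to real use. A much lower rate suggests overreporting, although hidden use may be harder to confirm.

I'll tabulate each woman's most effective method and also every method she reports, since that choice can decide which type gains more. If a modern gain survives my checks, I'll prompt throughout and publish both estimates, calling neither the truth.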